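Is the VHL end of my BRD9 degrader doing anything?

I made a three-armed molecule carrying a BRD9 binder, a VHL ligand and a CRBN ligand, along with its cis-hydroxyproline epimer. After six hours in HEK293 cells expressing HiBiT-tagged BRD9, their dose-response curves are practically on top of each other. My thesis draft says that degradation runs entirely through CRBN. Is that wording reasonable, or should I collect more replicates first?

Best answer: Write "unresolved" for now, because replicates won't settle this. Flipping that stereocenter removes VHL binding, but it can also raise the amount of compound inside the cell. The working CRBN arm then gets a bigger dose, which can hide the loss of a substantial VHL contribution.

The deciding experiment is to titrate your unchanged parent in matched wild-type and VHL-knockout HEK293 cells, following HiBiT over time. Weaker potency or slower degradation in the knockout means VHL helps. If neither changes, it adds no detectable benefit there. Use several clones, since clonal differences can exaggerate shifts. Lacking knockouts, pretreat with 20 µM VH298 and confirm that this blocks a VHL-only degrader.

Then run CRBN NanoBRET tracer displacement for both compounds in live and lysed cells, and calculate R = IC50(live)/IC50(lysed). Equal lysed values with a smaller R for the epimer suggest that more epimer is available inside. Read before and after six hours, as the gap can grow. Evidence for this effect is thin, so let your own pair tell you its direction and size.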